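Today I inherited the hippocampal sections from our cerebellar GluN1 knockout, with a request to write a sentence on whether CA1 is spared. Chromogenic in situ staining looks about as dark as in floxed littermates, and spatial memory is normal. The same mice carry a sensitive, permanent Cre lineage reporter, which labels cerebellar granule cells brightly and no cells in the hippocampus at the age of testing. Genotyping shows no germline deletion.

Ordinarily I would compare staining with controls and call the region spared, a reading that can miss extensive cell-by-cell deletion when expressing neurons mask their neighbors. That failure requires Cre to have acted in the region. Our reporter permanently records past activity, works in the cerebellum of these very mice, and leaves the hippocampus blank. I therefore have no reason to add recordings from individual cells. I will make the usual comparison and write that CA1 showed no detectable recombination and GluN1 mRNA staining comparable to controls, with normal spatial memory reported separately.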